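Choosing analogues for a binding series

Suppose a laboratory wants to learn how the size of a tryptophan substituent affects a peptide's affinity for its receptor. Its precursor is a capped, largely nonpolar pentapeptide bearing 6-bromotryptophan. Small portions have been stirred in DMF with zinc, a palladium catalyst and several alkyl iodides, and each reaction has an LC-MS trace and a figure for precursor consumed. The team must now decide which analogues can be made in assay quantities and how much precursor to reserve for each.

These decisions should wait until the solvent has been checked. A hydrophobic peptide may dissolve poorly in neat DMF, where it tends to react incompletely and exchange bromine for hydrogen. Consumption figures then overstate the supply of product, while weak product peaks can condemn perfectly accessible analogues. Neither warming nor additional reagent is a dependable cure.

Begin by inspecting the precursor in DMF at reaction concentration, without zinc. If it dissolves well, DMSO may be unnecessary. Otherwise, repeat the couplings in 3:2 DMF/DMSO. The DMSO helps dissolve the peptide, but performs best as the smaller share, perhaps because it binds the metals. A 3:1 blend may succeed despite residual solid. Both ratios have a narrow experimental basis, so compare them with one iodide first.

1. Stir zinc dust in 2% aqueous HCl for about four minutes, and rinse quickly with water, ethanol, acetone and dry ether. Dry it under vacuum at 100 °C for an hour, keep it under argon, and redry for 30 minutes before use.
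2. Dissolve the precursor in the anhydrous blend and degas with argon for 30 minutes.
3. Charge a vial under argon with 4.4 equivalents of zinc and 10 mol% Pd(amphos)2Cl2. Add solvent, four equivalents of iodide and finally the precursor solution.
4. Purge for five minutes, seal, and stir vigorously at 40 °C for 24–48 hours. Cool and centrifuge.
5. At 220 nm, integrate product, bromide and debrominated peptide, which lies 78 Da below the bromine-79 precursor. Good reactions show 80–90% product and under 10% debromination. Large shortfalls call for another look at solubility and dryness.
6. Purify by reversed-phase HPLC and confirm purity by NMR.

Now budget from the isolated yields. The moles of precursor required equal the moles of analogue wanted divided by the fractional yield, so a yield of one half doubles the requirement.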